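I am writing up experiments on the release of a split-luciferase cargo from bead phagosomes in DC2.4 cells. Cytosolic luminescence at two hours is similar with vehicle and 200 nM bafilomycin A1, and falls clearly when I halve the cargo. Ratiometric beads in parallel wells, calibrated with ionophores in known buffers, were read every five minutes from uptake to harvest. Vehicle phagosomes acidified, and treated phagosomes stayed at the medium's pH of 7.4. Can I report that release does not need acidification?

Yes, you can report that, within the sensitivity of your assay.

Unchanged escape under bafilomycin is misleading when the drug leaves a mild pH drop that could still trigger release. In that case, you could claim only that strong acidification is unnecessary until you had neutralised the compartment another way. Reports of this problem are mixed, so it has to be checked in the cells being used. Your calibrated time course provides that check. Treated phagosomes stayed at pH 7.4 from uptake to harvest, so the concern does not apply.

Go ahead with the usual comparison. Calculate the ratio of background-corrected luminescence in bafilomycin to that in vehicle for each independent experiment, and report the overall estimate with its confidence interval. Put the pH traces beside it, and include the half-cargo control to show the size of decrease that the reporter can reveal.

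A suitable sentence is: "Cargo release was not detectably reduced when phagosomes remained neutral, indicating that acidification is dispensable for this cargo in DC2.4 cells within the assay's sensitivity."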